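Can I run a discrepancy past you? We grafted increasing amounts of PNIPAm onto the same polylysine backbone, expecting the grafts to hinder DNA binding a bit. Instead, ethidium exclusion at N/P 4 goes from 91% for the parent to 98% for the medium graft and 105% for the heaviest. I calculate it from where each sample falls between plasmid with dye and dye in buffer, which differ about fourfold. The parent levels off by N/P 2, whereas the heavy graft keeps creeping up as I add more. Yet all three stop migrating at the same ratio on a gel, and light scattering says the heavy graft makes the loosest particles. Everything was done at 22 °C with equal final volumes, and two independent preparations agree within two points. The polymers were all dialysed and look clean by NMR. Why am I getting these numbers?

Most likely the grafted polymer quenches free ethidium, as PNIPAm and polylysine copolymers can, so subtracting dye in buffer overstates exclusion. With your fourfold window, 105% needs only a 15% drop below that blank. The continuing creep fits this, and your gel and sizing give no sign of tighter binding.

Titrate each polymer into ethidium without DNA at matching concentrations, alongside your samples. Recalculate exclusion as 100 × [1 − (sample − matched blank)/(plasmid with dye − dye alone)], and check that the heavy graft now levels off. The correction is approximate, since bound polymer may quench differently. Exclusion reflects dye access, so loose particles can still score highly.

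If the blanks fall, also check absorbance at your excitation and emission wavelengths. Colour or haze suggests optical losses, perhaps from RAFT end groups or catalyst residues that NMR misses, so repurify or shorten the path length.

If the blanks stay flat, check for complexes settling out with dye by remixing and rereading. Should values still exceed 100%, rank binding by heparin displacement on a gel.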